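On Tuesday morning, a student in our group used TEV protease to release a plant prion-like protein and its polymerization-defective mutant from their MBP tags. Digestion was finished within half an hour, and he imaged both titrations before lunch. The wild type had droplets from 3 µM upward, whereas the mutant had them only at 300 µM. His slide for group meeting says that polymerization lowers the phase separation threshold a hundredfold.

That fold change should come off the slide for now. A weakened mutant may need 10 to 12 hours to condense after digestion, so wells that were clear before lunch could hold droplets by Wednesday. He needs both titrations sealed from the moment of protease addition, kept at a steady temperature, and compared at one time point of 12 hours or more. The necessary wait is not established for every protein, so he should recheck at 24 hours and calculate the ratio only once neither boundary is falling.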